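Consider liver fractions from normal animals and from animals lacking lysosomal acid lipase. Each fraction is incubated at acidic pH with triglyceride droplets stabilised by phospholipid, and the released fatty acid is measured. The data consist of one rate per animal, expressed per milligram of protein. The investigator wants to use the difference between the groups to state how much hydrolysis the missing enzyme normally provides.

Each rate sums the work of enzymes with different surface requirements. Lysosomal acid lipase (LAL) needs negatively charged phospholipids for full activity, whereas the other acid lipase activity does not.

Let L be fully activated LAL activity, a the fraction expressed on a given emulsion, and R the remaining activity. Then:

Wild-type rate = aL + R(wt)

Knockout rate = R(ko)

Difference = aL − [R(ko) − R(wt)]

Phosphatidylcholine (PC) alone lowers a. Compensation or altered fraction composition can make the bracket positive, cancelling what is left. Replication cannot recover a difference that is truly near zero.

First, therefore, raise a by emulsifying 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar), optionally adding 17 µM bis(monoacylglycero)phosphate. Second, estimate R within each preparation using the LAL inhibitor Lalistat 2 at 20 µM. Subtracting that rate from the vehicle rate estimates aL. Report both components in absolute units, and choose PC alone when R is the subject.

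Complete cancellation is only thinly documented, so pilot both emulsions on the same preparations.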